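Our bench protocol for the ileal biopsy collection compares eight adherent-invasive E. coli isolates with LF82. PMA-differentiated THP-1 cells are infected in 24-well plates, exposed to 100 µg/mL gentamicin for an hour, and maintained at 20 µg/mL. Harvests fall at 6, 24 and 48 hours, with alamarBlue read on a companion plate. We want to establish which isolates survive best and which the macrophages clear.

1. Obtain L0 from wells lysed after the first hour, because starting loads differ.
2. At 4, 22 and 46 hours, wash the next harvest's wells three times and withdraw gentamicin. Otherwise, frequent leavers are killed outside and resemble cleared isolates, however normal alamarBlue looks.
3. Spread the third wash on agar to confirm that little was left behind.
4. At harvest, remove and plate every drop of supernatant, pelleting sparse samples first. This gives released bacteria, S. Lyse that well for L.
5. Validate the timing for all nine isolates by plating macrophage-free supernatant every twenty minutes. Division within two hours is possible though unproven, and OD600 may not register it. Withdraw gentamicin closer to harvest if counts increase.
6. Sort by retention, L/L0, with release, S/(S+L), and recovery, (S+L)/L0, in adjacent columns. Mark low-ranking isolates with high release as unresolved, because losing a tenth every two hours compounds heavily.
7. Keep that mark even if recovery gives the same order, since S covers only the final interval.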